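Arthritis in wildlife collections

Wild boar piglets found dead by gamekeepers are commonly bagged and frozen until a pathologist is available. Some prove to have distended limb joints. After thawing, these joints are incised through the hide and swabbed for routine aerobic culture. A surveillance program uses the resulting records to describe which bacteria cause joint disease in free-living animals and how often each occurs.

The value of such records depends heavily on how the hide is prepared. Scorched bristles look sterile, yet brief heat can leave living bacteria beneath them. Frozen storage may also ease their passage into the skin, and they multiply as it warms. A survey relying on flame alone therefore risks overcounting skin residents and overlooking pathogens.

Two treatments should be used in succession. After removing mud, the operator applies 70% alcohol, allows it to evaporate and sets all flammable supplies aside. The site is then flamed for 2–4 seconds and opened with an unused sterile blade, and the swab is guided past the cut hide to the joint lining.

Because many cultures will still contain contaminants, a visibly unaffected joint on the opposite limb is sampled beforehand in the same way. For each species, positive joints are divided by joints sampled in each group. A clear excess in diseased joints supports a causal role, although hidden infection in controls can narrow the gap.

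The benefit is only tentatively established, and in domestic piglets, so wildlife laboratories should monitor their own frequency of mixed growth.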